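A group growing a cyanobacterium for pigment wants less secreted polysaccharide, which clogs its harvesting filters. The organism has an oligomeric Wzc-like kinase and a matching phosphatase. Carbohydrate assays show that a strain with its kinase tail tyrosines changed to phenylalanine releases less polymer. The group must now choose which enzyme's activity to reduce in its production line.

The usual reading blames missing phosphate and targets the kinase, but phenylalanine also removes hydroxyls that may join subunits.

1. Why could that choice worsen clogging? Phosphorylation can break those same contacts, so the mutant may imitate it. Reducing kinase activity could then increase polymer.

2. Which strains should guide the decision? Keeping tails intact, compare the parent with a Walker A lysine-to-alanine mutant, a phosphatase deletion and the double mutant.

3. What would justify targeting the phosphatase? Its deletion should lower polymer, while both kinase-dead strains raise it similarly.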